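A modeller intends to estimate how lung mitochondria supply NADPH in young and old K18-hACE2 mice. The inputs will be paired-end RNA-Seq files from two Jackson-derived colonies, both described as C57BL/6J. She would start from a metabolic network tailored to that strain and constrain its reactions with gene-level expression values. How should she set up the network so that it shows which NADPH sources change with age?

NNT is a source of mitochondrial NADPH, and C57BL/6J carries a deletion that disables it. A network tailored to that strain would therefore assign its work to other enzymes. However, Jackson-derived K18-hACE2 mice can carry intact Nnt, sometimes throughout a cohort. The reaction has to be set from each animal's genotype, and the way reads arise shows how to find it.

The deleted allele is still transcribed. It retains exon 2 and lacks exon 9, whereas the intact allele contains both. A gene-level total blends these signals, so the exons must be counted separately.

Take both sequences from a full-length Nnt transcript, since a transcript of the deleted allele has no exon 9 to offer. Search each animal's raw reads for exact 31-base matches, for instance with BBDuk. Two mates represent one fragment, so a pair counts once when either matches. Call the totals E2 and E9.

It follows that substantial E2 and E9 indicate at least one intact allele, and that ample E2 with no E9 indicates two deleted copies.

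How much is ample depends on what a carrier would have yielded. If similarly prepared carriers have a ratio R = E9/E2, then halving to allow for a heterozygote gives:

Expected E9 = E2 × R / 2.

As a rule of thumb, a zero is trustworthy when this comfortably exceeds five.

RNA counts do not settle copy number, and a few reads could be contamination. Confirm animals showing exon 9, and resolve weak zeros, with a DNA PCR that distinguishes both alleles alongside deleted and intact controls.

Now close the NNT reaction only for deletion homozygotes, and leave it available for carriers. Tabulate genotype by colony and age. Where it varies independently, include it as a covariate when comparing the estimated fluxes. Where it coincides with age, report the NADPH difference as confounded with background.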